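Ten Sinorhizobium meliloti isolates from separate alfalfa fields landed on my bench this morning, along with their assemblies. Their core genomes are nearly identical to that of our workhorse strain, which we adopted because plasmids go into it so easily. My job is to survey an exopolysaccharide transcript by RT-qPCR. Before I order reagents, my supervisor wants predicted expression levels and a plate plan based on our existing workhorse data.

The reason we adopted this strain is what bothers me. If plasmids enter easily because a restriction-modification system is missing, its DNA also lacks that system's methylation. These systems often move on mobile elements, so our core genome comparison could miss the difference.

I know this matters in group B Streptococcus. Some 90% of CC17 isolates possess SagCOH1II, which obstructs transformation and boosts nanR transcription, while the laboratory favorite BM110 lacks it and sits at deletion mutant levels. Copying our workhorse's numbers could likewise mean predicting a whole lineage from its exception.

First, and above all, I will list the intact restriction-modification genes in the workhorse and across the lineage. Frameshifted copies will not count.

Second, I will score the ten assemblies for any system that differs, using PCR where contigs break. I will confirm activity with an enzyme that the methylation blocks, expecting carrier DNA to survive and noncarrier DNA to be cut. If everyone shares the same active systems, this concern ends.

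Third, I will look for the recognition motif directly upstream of my gene. If it is there, methylation-aware sequencing can tell me whether it is modified.

Fourth, I will base my forecast on carriage. A lineage prevalence of p implies about 10p carriers, and those are the isolates for which a noncarrying workhorse might mislead me.

Fifth, I will titrate cDNA from one carrier and one noncarrier before settling dilutions. An F-fold rise brings Cq forward by log2(F) cycles at full efficiency, so a fourfold rise would mean two cycles.

Sixth, I will put both controls on every plate and compare normalized expression by carriage, counting each isolate once. If noncarriers fail to group with a noncarrying workhorse, I need another explanation.

I cannot promise a direction yet. The nanR evidence covers few strains, and most methylated sites leave transcription alone. My gene could be higher, lower or unchanged.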